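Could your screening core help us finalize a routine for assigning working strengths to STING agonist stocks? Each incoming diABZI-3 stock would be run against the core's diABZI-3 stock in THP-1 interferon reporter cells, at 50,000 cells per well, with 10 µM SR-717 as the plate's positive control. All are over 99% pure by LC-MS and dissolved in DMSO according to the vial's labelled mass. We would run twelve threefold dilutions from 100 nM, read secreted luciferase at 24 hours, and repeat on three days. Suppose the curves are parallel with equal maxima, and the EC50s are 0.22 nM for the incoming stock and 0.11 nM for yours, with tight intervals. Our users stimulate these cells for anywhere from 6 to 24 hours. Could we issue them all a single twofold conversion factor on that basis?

A potency ratio measured at 24 hours need not hold at 6. Short exposures favour compounds that enter cells quickly, while long ones let slower compounds catch up and bring degradation and feedback into play. That would matter when converting between diABZI-3 and SR-717, but SR-717 is only the plate control. Both compared stocks contain the same active molecule, so once matched for concentration they should share the same kinetics. Their EC50s may move considerably with time, but should move together.

The argument would fail if one stock contained something else active. Purity above 99%, parallel curves and equal maxima give no sign of that. LC-MS purity does not establish how much compound was in the vial, however. Fill error, salt form, retained solvent or incomplete dissolution could each contribute to the gap, and all change the amount delivered, which is what a conversion factor corrects.

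Very high doses could introduce precipitation or toxicity, while very low ones are vulnerable to losses to plastic and cells. These EC50s lie where losses are the more relevant concern, but the same molecule at the same cell density should suffer them equally at matched true concentrations. The series runs from 100 nM to about 0.0006 nM, well beyond both midpoints in each direction. Likewise, accumulating luciferase could flatten the top of a late curve, and an early curve could be faint, but neither would affect one stock selectively. Threefold spacing can resolve a twofold shift because the whole curve is fitted, and tight intervals across three days make chance an unlikely explanation.

A single factor can therefore be issued with high confidence for the whole 6 to 24 hour range, without a separate time course. This incoming stock should be assigned a relative strength of 0.5, so users take twice its nominal concentration to match the core's stock. Each later stock receives its own factor from the same routine.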